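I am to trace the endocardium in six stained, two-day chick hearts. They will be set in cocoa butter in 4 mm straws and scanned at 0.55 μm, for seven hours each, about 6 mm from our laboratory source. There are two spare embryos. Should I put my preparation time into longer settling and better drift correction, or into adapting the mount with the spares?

What strikes me is that the specimen's surroundings change when the measurement begins, and stay changed until it ends. Settling deals with a disturbance that dies away. It cannot remove energy that keeps arriving, and if that energy alters the object's shape, software that slides pictures into register has no single shape to recover.

Here the continuing input is probably radiant heat from the source, and the object is a moist sheet one cell thick. I could get faint, soft or collapsed endocardium, and record gaps in a lining that was really continuous.

So the time goes into the mount. I'll wrap each straw in a few snug layers of reflective Mylar over the embryo's position, since it reflects heat and absorbs few X-rays. I'll fasten it outside the imaged region, turn the stage through 360° to check clearance, and let it equilibrate. Then I'll compare projections at one angle several minutes apart, adding layers or distance if movement persists. The butter can stay, because its crystallinity doesn't show as texture even at this voxel size.

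The size of the gain is uncertain, so I'll scan a spare both ways. The wrapped scan comes first, as any damage from the bare one may last.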